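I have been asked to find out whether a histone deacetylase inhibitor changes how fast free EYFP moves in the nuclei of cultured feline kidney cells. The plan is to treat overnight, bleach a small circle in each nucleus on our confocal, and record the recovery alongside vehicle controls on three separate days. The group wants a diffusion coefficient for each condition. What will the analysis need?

My main job is to model the bleach we actually perform. The usual formula assumes one population and an instant bleach, but EYFP moves while the laser is on. In these cells, that formula can give coefficients about 1.5-fold apart for curves that a simulation reproduces with the same fast D, plus a slow pool of a few percent in one condition. The curves would really differ, but I couldn't say that most molecules had changed speed.

Some labs detect such a pool and others don't, even in the same line, so I need to check both treated and control nuclei.

1. I will record the bleach region, bleach timing, frame times and nuclear outlines for each condition.
2. I will simulate diffusion within those outlines, during the bleach as well as afterwards. Real timing, real outlines and an optional slow pool together raise the estimate roughly two- to threefold. How much the pool alone contributes is unknown.
3. I will fit one component first and plot data minus fit, looking for early or late deviations that repeat across days.
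4. I will do the same with purified EYFP in viscous solution. If that misfits, I must fix my imaging or model before going on.
5. If a mismatch repeats only in nuclei, I will try two components, starting from 96% at 50 µm²/s and 4% at 1 µm²/s. The second stays only if the mismatch disappears.

Two components would only describe the curves, and that summary hasn't been tested against alternatives. Chromatin hindering every molecule could fit too, so success would prove neither a real pool nor unchanged motion of the majority.

Where one component fits, I will report that D. Where a second earns its place, I will compare fast D and slow fraction separately.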